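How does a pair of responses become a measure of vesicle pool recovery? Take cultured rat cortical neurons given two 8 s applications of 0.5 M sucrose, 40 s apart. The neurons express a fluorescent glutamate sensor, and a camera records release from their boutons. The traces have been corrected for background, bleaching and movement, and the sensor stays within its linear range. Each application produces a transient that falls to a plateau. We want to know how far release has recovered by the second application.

Suppose the pulses release N1 and N2 pool vesicles, each contributing an integrated signal q. The areas above the plateau are A1 = q × N1 and A2 = q × N2. If q is constant, A2/A1 = N2/N1.

In whole-cell voltage clamp, that cancellation can fail, because sucrose can raise access resistance and reduce the charge recorded per vesicle during the second response. Here the signal is light, so no pipette resistance enters the equations. Integrate both transients and report A2/A1 as the recovery of sucrose-evoked release at 40 s.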